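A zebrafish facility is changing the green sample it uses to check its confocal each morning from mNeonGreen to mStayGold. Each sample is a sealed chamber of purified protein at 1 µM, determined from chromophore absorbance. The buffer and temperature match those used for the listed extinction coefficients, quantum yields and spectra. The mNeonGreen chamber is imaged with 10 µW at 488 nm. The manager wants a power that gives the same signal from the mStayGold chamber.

Question 1. When do purified-protein values give the wrong laser power?

They can mislead when an organism has to make the protein, since signal then depends on folding, maturation and persistence as well. In day-old zebrafish injected with codon-optimised mRNA for membrane markers, mStayGold only equals mNeonGreen at 488 nm, StayGold-E138D gives about half the signal, and mBaoJin is also dimmer. Their benefit there is photostability. Even discounted predictions can fall twofold short on power, so brightness has to be measured in embryos against a co-injected red reference.

Question 2. Does that concern apply to the morning check?

It does not. The chambers hold purified protein, and chromophore absorbance establishes equal concentrations of mature molecules. Buffer and temperature also match the reference conditions. Nothing is being expressed or injected, so the listed properties describe these very samples. The ordinary calculation is appropriate, and no embryos or red reference are needed.

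Question 3. How should the manager set the power?

1. For each protein, multiply the peak extinction coefficient by the fraction of peak excitation reached at 488 nm.
2. Multiply that result by the quantum yield.
3. Multiply by the fraction of emission detected, using the emission spectrum, filter window and detector response.
4. Divide the mStayGold value by the mNeonGreen value to obtain the relative signal, R.
5. Set the power to 10 µW/R. If R were 1.25, for example, the setting would be 8 µW.
6. Keep gain, pinhole, dwell time, scanned area and focal depth unchanged, and stay below saturation.
7. Image both chambers, subtract the laser-off background, and confirm that their mean intensities agree.

The manager can then adopt the calculated setting for the daily check, recording the power after the objective. It applies to these chambers and should not be passed to users as a setting for their embryos.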